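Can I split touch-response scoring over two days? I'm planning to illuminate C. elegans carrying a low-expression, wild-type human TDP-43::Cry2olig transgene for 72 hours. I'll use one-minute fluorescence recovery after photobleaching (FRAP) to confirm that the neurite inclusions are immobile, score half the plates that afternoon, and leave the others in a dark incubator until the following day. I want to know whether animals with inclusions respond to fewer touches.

One minute of FRAP measures exchange during that minute and cannot detect loss over hours. In these worms, neurite inclusions stay immobile through six hours of darkness, yet fade gradually and are gone after roughly twelve. Your second batch could have lost the very thing you want to test.

The main change is to stagger illumination so that each batch completes its 72 hours just as you are ready to score it. Begin at lights-off and finish within six hours. This is workable and avoids the long wait, though it hasn't been shown to give better results than a delayed start.

Labs differ in what they find, so check the window in your strain:

1. Prepare separate cohorts for lights-off, for 6, 12 and 24 hours afterward, and for the time scoring would end. Image each only once, because blue imaging light can reactivate Cry2olig.
2. Count inclusions along a fixed length of intact neurite, with identical imaging settings throughout.
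3. Compare every cohort with unilluminated siblings of the same age.
4. If counts remain well above those siblings, work within the period you measured. If they sink toward that baseline, finish before the decline and regard later scoring as a recovery experiment, without assuming that touch responses recover.

The counts tell you when inclusions go. They cannot tell you whether the inclusions come apart or the neurons degrade or expel them, which remains an open question.

For the touch assay itself, include the same strain kept dark, since the fusion impairs movement even without light. Include illuminated Cry2olig-only worms too, since Cry2olig alone mildly impairs crawling.

So do use two days, and give each day's plates their own lights-off time and their own controls.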